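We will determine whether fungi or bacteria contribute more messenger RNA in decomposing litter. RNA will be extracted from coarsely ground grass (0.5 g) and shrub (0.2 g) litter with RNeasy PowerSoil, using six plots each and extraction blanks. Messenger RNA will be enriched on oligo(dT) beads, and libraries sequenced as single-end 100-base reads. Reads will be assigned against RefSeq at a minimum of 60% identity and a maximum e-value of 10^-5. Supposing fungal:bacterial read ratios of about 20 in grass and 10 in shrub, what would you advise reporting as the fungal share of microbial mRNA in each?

My first calculation is that ratios of 20 and 10 make fungi about 95% and 91% of the assigned fungal and bacterial reads. To treat those as mRNA shares, though, I need both groups' transcripts to reach the library with similar efficiency.

The oligo(dT) beads break that assumption. Fungal mRNAs generally carry poly(A) tails, whereas most bacterial mRNAs have none, and the tails that do occur are short and associated with decay. The bacterial reads will therefore be mostly carryover and an unrepresentative tailed fraction. A twentyfold recovery advantage would turn equal starting amounts into the grass result, and tenfold would do so for shrub. I would expect poly(A) selection to be capable of that or considerably more, so bacteria could actually be the larger contributor.

I also wonder about annotation, since RefSeq represents litter fungi and bacteria unevenly. That could undercount fungi, but I can't assume it cancels the bead selection. Nor can I trust the twofold contrast between litters, because differences in community composition or bacterial carryover could produce it.

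I would advise reporting no fungal share of microbial mRNA for either litter from these data. The 95% and 91% describe only assigned reads in poly(A)-selected libraries and cannot establish fungal dominance. To answer the question, I would prepare random-primed libraries from total RNA without oligo(dT), either depleting both bacterial and eukaryotic rRNA or sequencing deeply and removing it computationally. Tailed and untailed spike-ins would check relative recovery.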